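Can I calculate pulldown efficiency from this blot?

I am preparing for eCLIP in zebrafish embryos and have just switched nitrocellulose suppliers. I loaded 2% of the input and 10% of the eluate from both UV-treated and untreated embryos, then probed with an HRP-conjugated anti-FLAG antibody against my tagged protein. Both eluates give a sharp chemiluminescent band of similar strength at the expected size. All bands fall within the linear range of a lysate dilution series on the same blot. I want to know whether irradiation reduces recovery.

Yes, go ahead with ordinary densitometry. Subtract local background from each band, then calculate recovery = (eluate signal / 0.10) / (input signal / 0.02). Do this separately for treated and untreated embryos, using each sample's own input, and compare the two values. Repeat with independent batches before interpreting a small difference.

A strong untreated lane after a supplier change would deserve attention if you were imaging labelled RNA. Nitrocellulose retains some non-crosslinked RNA, to a degree that varies by product, and this can inflate the apparent yield of crosslinked complexes. Your signal, however, comes from an antibody against FLAG. It reports protein, and any RNA left on the sheet is invisible to it.

The protein should be pulled down with or without UV, so a band in both eluates is what you want. Your samples share one blot, and the dilution series shows that they can be quantified. If the calculated recoveries are similar, irradiation is not appreciably impairing the immunoprecipitation. You need no second membrane to answer this question.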